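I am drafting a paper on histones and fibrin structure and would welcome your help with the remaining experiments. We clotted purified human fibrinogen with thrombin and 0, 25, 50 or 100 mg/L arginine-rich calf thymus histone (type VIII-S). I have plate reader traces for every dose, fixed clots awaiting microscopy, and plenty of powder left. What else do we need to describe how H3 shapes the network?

You chiefly need a new series using verified H3. Your powder is likely dominated by H4 and H2 variants, with too little H3 to represent that protein. Keep the existing doses in mg/L, but present them as mixed core histones and identify the lot. Use some leftover powder for LC-MS/MS and a quantitative immunoblot, as this expectation has not been established across batches. Go ahead with electron microscopy to describe the clots, but do not infer the histone's identity from it, because this fraction can produce either thicker or thinner fibers.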